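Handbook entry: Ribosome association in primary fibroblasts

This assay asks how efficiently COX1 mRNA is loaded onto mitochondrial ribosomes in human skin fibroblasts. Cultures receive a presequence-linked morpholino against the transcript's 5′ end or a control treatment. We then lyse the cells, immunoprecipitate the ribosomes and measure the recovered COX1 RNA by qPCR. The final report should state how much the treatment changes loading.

1. Save input lysate from every sample. Despite being non-cleaving, this morpholino can sharply reduce total COX1 mRNA in cells, so the pulldown alone can overstate a loading defect. Stable RNA in isolated mitochondria offers no reassurance.
2. Harvest within a few hours, because depletion can begin quickly.
3. Divide the treated-to-control fold change in bound RNA by that in input RNA. If both halve, for example, loading per transcript is unchanged.
4. Compare input COX1 with a nuclear reference and several untargeted mitochondrial RNAs, and check mitochondrial DNA. This separates selective depletion from general mitochondrial loss.
5. Label newly made proteins under emetine in parallel wells, because RNA abundance cannot establish silencing.
6. Run a morpholino binding roughly 200 nucleotides in to control for binding alone. Verify that it leaves translation and RNA intact.
7. Repeat these checks for each donor and target. Transcripts respond differently, and the depletion may not extend to fibroblasts. Reduced translation is its proposed cause, but ribosome inhibitors have inconsistent effects on this mRNA across labs.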